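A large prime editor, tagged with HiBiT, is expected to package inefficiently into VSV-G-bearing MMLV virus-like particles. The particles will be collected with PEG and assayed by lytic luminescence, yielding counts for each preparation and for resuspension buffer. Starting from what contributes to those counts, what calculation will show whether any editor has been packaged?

The tagged protein is scarce and the particles are concentrated. Such particles give light even without HiBiT, about 1% of what tagged VSV-G gives, so:

Tagged reading = buffer + preparation background + editor.

Subtracting buffer leaves two terms, and the background could be the larger. Identically processed particles with untagged editor supply the first two, giving:

Editor ≈ tagged reading − untagged reading.

Measure equal volumes from three independent preparations of each. Report packaging if the tagged readings clearly exceed the untagged spread, confirming weak positives by immunoblot. Otherwise, report no detection above untagged background.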